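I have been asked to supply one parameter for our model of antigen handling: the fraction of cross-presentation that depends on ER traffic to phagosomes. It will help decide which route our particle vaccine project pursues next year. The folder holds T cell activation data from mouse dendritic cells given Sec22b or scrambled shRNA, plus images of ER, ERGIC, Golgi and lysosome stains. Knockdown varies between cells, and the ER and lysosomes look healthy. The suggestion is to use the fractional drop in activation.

Nothing in this folder shows the storage endosomes. They carry insulin-regulated aminopeptidase (IRAP) and syntaxin 6, and can be almost gone in Sec22b-silenced cells whose ER and lysosomes look fine. Without IRAP, phagosomes mature early and cross-presentation suffers even though ER proteins arrive. My parameter could therefore combine two effects and steer the project wrongly.

The patchy knockdown gives me a dose series. I will request Sec22b co-stains with IRAP and syntaxin 6, collected as unsaturated stacks of ten or more planes with matched settings. Then I will plot each cell's mean marker signals against its remaining Sec22b.

If both stay at control levels, I can probably set this worry aside. If both sink as Sec22b does, I need phagosome maturation measurements and a separate reading of phagosomal calnexin, preferably beside IRAP-knockout cells. I would also want a rescue, since the endosome effect is known from a single hairpin and is not a proven cause of poor presentation. Meanwhile, I will mark the parameter as possibly inflated by an unknown amount.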